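Two dyes attached to the protein EF-Tu exchange more energy when it closes up. After freezing, even in glycerol, some molecules can give a high signal that masquerades as closure. Nobody knows why. The general point is that thawed material can remain detectable without behaving like fresh.

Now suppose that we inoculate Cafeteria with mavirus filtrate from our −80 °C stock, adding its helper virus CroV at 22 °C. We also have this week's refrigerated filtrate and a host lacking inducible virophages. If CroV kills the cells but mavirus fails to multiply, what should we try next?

Again we are trusting a thawed sample, and cold can change function without removing substance. Our filtrate stands where the labelled protein stood, though no common mechanism is known. We might blame the host when the inoculum is dead: free mavirus-like particles reportedly lose infectivity on freezing.

So try the refrigerated filtrate, which should multiply if storage was the trouble. Then use something EF-Tu cannot offer, a genome that integrates. Within two weeks, filter twice at 0.22 µm and inoculate that host without CroV. After a week, clone the cells and freeze qPCR-positive carriers. Whenever you need particles, thaw a clone, induce with CroV, and amplify once at 0.01 virophage per cell or less.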